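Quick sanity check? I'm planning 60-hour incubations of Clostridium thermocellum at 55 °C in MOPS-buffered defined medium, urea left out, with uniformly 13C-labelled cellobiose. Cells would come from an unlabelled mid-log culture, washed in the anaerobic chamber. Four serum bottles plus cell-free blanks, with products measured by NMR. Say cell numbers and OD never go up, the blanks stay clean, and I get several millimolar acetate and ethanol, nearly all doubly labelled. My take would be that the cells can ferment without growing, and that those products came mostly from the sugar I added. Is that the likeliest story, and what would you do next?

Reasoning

My first question is what the cells bring into the bottle. They could ferment stored glycogen or release carried-over products, but that carbon would be unlabelled. Several millimolar acetate and ethanol with both carbons labelled must draw mainly on the cellobiose. Could exchange mimic that? Pyruvate can swap its carboxyl carbon with CO2, but that carbon is lost on the way to acetyl-CoA, and washed cells offer no large acetate pool to label without net synthesis.

Next I wonder whether flat counts could conceal growth. Over 60 hours some cells will probably lyse and feed nitrogen to the survivors, and any cysteine in the medium might supply a little. But division would have to balance death closely in four bottles, with neither counts nor OD rising. Some turnover is plausible, though I see no reason for it to dominate, since catabolism commonly continues when nitrogen limits biosynthesis.

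Could enzymes from lysed cells be doing the work? The blanks exclude only chemistry and contamination in the medium. Released enzymes might cleave cellobiose, but a whole fermentation pathway would run poorly at 55 °C with its cofactors diluted into the bottle. Intact cells are much the likelier source.

The cells will also acidify the medium and build up hydrogen in the headspace. That could slow fermentation or shift it towards ethanol as the bottles age, which matters for rates and product ratios but undermines neither claim.

So I am fairly confident that the proposed reading is right: the cells would be fermenting without net growth, mostly from the added sugar. I would go ahead as planned, then run a time course of cellobiose consumption and product formation with a carbon balance, to learn the rate per cell and how long it lasts.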